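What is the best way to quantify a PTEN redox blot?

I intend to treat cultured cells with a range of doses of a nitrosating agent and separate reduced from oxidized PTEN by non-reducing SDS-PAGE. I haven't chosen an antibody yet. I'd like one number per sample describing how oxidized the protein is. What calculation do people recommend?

The usual first choice is to divide the oxidized band by the sum of both bands. That only works if your antibody and blot reveal both forms equally well. In rat aortic smooth muscle cells given S-nitrosocysteine, one monoclonal (AB_390810) detects oxidized PTEN poorly, and the ratio reads low. Whether other cells, oxidants or antibodies behave this way is open, so test your combination.

Divide each SDS lysate, controls included. Give one portion 20 mM DTT and another no reductant, and shake for 30 minutes at 25°C. Stop with non-reducing sample buffer containing 100 mM maleimide. Run equal loads on one gel and view the entire lanes. Use total protein for normalization, since summed PTEN drops whenever some goes undetected.

If DTT fails to restore the control level, look for protein loss, irreversible oxidation or incomplete reduction. Otherwise, add up the PTEN bands in each no-reductant lane. When they match the DTT lane at every dose, keep the ratio. When they fall short, report the reduced band's percentage decrease from untreated cells as your oxidation index.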